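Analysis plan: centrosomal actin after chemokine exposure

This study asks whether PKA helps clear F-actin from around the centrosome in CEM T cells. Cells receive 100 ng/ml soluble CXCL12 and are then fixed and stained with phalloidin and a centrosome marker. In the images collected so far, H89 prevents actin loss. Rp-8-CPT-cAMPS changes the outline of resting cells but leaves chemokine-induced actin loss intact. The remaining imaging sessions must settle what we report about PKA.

The primary comparison will be made at 25 ng/ml CXCL12, provided vehicle cells still clearly lose actin. We will run 100 ng/ml alongside it, fix antagonist pretreatment at 200 µM for 30 minutes, and report both doses.

The existing images cannot exclude PKA, because the antagonist's potency falls as cAMP rises: IC50 ≈ Ki × (1 + [cAMP]/Ka), where Ki is its inhibition constant and Ka is the cAMP level giving half-maximal activation. Although its receptor engages Gi, CXCL12 elevates cAMP within seconds in this line, with calcium contributing.

For each treatment, the response will be stimulated minus unstimulated centrosomal actin intensity. We will test whether the antagonist shrinks that difference.

Assigning a role to PKA will require inhibition at the lower dose, biosensor activation preceding actin loss, and inhibition by cell-permeant Ht31 (20 µM, one hour) relative to its inactive control. Otherwise, the question will remain open.

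Because direct evidence for competition is lacking, we will also record PKA activity under antagonist at 100 ng/ml. Actin loss despite suppressed PKA will redirect us to other H89 targets.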